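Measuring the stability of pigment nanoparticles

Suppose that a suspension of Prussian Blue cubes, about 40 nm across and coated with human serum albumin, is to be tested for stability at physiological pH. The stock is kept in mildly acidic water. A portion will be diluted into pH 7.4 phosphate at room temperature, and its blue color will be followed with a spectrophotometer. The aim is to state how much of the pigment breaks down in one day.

The readings in such an experiment arise from two separate processes. Within seconds of mixing, the peak moves from about 710 to 685 nm and loses roughly a fifth of its height. A reversible acid-base equilibrium drives this step. Decomposition follows over hours, and for well-coated particles it removes about a sixth of the remaining absorbance in a day.

Stock diluted in water is therefore a misleading 100% reference, because it counts both processes as destruction. Five sixths of four fifths is two thirds, so the apparent loss would be a third, twice the slow decline.

Instead, read the sample at 690 nm immediately after mixing it with the phosphate. Hold the pH steady, since drift alone alters the band, and calculate:

Percent remaining = 100 × A(buffer, time t) / A(buffer, time zero).

This figure covers only what happens after mixing, and whether the step in phosphate reverses completely is unsettled. A fixed 20% correction is no substitute, as the step may differ under other conditions. Measure a separate time zero in every buffer and call that reading 100%.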